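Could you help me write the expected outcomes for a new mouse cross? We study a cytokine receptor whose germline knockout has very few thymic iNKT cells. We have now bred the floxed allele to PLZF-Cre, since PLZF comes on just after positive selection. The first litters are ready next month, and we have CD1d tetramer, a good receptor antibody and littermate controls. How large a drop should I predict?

Hold off on predicting a drop. PLZF-Cre can excise late and miss cells, and existing receptor lingers, so numbers, stages and subsets may all be normal.

Run a pilot covering stages 0 to 3. At each stage, measure excision with a reporter in the floxed allele or by genotyping sorted cells. Calculate the receptor remaining from fluorescence intensities: (deleted − background) / (stage-matched control − background). Predict a germline-like defect only if most cells lose the protein before the step that needs it. Normal counts would show only that cells tolerate the loss achieved.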